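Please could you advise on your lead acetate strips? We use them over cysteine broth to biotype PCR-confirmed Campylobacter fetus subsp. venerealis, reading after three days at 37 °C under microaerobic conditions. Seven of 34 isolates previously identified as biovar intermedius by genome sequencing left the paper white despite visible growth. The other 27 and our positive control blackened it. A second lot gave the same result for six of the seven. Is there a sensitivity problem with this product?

A product fault is unlikely, and the likeliest cause is the three-day reading. Some intermedius isolates produce H2S slowly and leave the strip white at three days despite good growth. Most of these should blacken it by day five, so treat a three-day negative as pending.

Your control and 27 isolates reacted, and six of the seven stayed white with two lots, which points to those isolates or their culture conditions. A strong positive control does not, however, prove that weak producers will be detected. The isolate that changed between runs is probably a borderline producer.

I would retest all seven in duplicate from pure 48-hour cultures, using the same heavy inoculum in fresh broth containing 0.02% cysteine. Keep the strips just above the liquid without wetting them, use the same volume and closure throughout, and read daily to five days, recording any browning at the tip. Include one of your weaker positives, a known biovar venerealis and uninoculated broth, and use a sealed container, since contamination could mimic a late positive. Incubate the seven apart from strong producers, because H2S can travel between loosely capped tubes. Running another manufacturer's strips in parallel tubes will test sensitivity directly. TSI is too insensitive to serve as a check.

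Blackening by day five indicates intermedius. Five days can still miss a few, so check any that stay white by L-cysteine transporter PCR on the cultures actually tested, which may also reveal a stock mix-up. A 714 bp product indicates intermedius, and 310 bp indicates the partial deletion of biovar venerealis. You can also inspect these genes in your existing sequence data. Ask whether the original assignment came from them or from clustering, which does not always agree with phenotype.

White strips with a disrupted transporter support a true negative, biovar venerealis. If the genes are intact and the strips stay white, favour intermedius but report both findings, with the incubation time.

If only the other brand darkens by day five, send the supplier both lot numbers and photographs, as that would justify a product investigation.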